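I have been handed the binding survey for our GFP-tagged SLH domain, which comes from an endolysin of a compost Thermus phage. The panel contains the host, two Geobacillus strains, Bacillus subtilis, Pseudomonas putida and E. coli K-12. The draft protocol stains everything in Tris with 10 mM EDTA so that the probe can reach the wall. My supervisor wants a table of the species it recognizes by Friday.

My first thought is that E. coli will be dark anyway, since it lacks the usual peptidoglycan-anchored polysaccharide. But that expectation would stop me from questioning a false negative. EDTA releases lipopolysaccharide and disrupts S-layers, so it could remove the very thing my probe binds. That puts the Geobacillus strains at risk too.

I will therefore split all six cultures. Washed exponential-phase cells get about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, for an hour at 37°C, one half with 10 mM EDTA and one without. After two washes, I will score only cells that look intact by phase contrast. GFP alone and a binding-site mutant, first shown to fail on the host, will check any surprises.

The untreated halves decide Friday's table. A species that glows only without EDTA belongs in the range. One that brightens with EDTA probably had masked or occupied sites. Only a strain that is dark both ways gets "no detectable binding." The evidence for such losses is thin, so my own pairs must show whether they happen here.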